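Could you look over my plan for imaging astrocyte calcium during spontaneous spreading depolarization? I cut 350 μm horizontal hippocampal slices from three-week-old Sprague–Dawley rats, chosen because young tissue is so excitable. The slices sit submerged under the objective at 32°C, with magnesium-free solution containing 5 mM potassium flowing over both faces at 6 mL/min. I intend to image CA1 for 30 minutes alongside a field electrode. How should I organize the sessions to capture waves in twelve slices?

Switch to mice before you book the microscope. In this solution, species and chamber largely decide whether spreading depolarization (SD) appears. Submerged rat slices give seizure-like events about three quarters of the time but little or no SD, even at three weeks and with flow on both faces.

1. Keep your two-sided flow, temperature and slice thickness. Expect SD in roughly 80% of mouse slices, falling to about 20% if solution passes only over the top.

2. Move the electrode and imaging field to CA3, where SD usually begins. Only about half of the waves reach CA1.

3. Record for a full hour. First events take around 35 minutes, so your sessions would often end too soon.

4. Identify events by DC potential and transmitted light, since both kinds start with similar bursts. SD gives a shift near −3 mV and a transmission rise of about 15% that travels at 3–4 mm/min. Seizure-like events are burst trains above 1 Hz lasting around 40 seconds, with a shift near −0.7 mV and a rise of a few percent almost everywhere at once. Set cutoffs from your own distributions, and score both events in every slice.

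5. Budget 12/0.8 = 15 slices as an average requirement. Spread them over several mice, and add a reserve for chance and imaging failures.

If the project requires rats, trigger SD with focal potassium and accept that you are studying evoked waves. A true interface chamber is another route, though it does not suit an immersion objective.

These expectations rest on limited evidence and may shift with strain, so check them in your first sessions. If you try rats and see no SD, run mouse slices as a positive control. No events in n slices gives a 95% upper bound of about 3/n, or higher if slices from one animal behave alike.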